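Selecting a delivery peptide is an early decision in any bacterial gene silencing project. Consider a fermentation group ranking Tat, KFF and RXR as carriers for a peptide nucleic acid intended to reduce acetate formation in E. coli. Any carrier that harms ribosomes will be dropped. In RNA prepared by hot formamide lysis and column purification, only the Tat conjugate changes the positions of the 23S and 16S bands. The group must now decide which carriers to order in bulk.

Rejecting Tat now could mean discarding it for an extraction artifact. Formamide lysis can produce this very pattern, and columns do not remove it. Because the evidence comes from a single Salmonella strain, the ranking requires a local check of every intact conjugate. Split each treated culture, including scrambled controls, between formamide and a five-minute, room-temperature digestion with 0.5 mg/mL lysozyme in TE (pH 8.0), followed by guanidinium buffer. Keep the columns constant. A shift shared by the scrambled conjugate but absent after lysozyme should not count against the carrier.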